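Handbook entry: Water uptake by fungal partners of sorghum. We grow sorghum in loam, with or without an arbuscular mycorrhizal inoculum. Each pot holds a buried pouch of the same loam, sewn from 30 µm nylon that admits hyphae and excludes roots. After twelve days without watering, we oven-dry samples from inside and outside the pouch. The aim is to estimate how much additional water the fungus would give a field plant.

1. Dry replicate fungus-free cores from above, half with mesh at mid-height, logging weights and tensiometers above and below that level. Even tightly packed mesh can become a partial air gap in drying loam, stranding control water.
2. Convert outside-pouch moisture to upper potential using the retention curve. Convert the corresponding lower readings back to moisture, giving mesh and no-mesh baselines.
3. Compare both treatments with both baselines, because subtraction credits hyphae for merely restoring flow. Controls should match the mesh baseline. Only drying beyond the no-mesh baseline suggests additional benefit.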